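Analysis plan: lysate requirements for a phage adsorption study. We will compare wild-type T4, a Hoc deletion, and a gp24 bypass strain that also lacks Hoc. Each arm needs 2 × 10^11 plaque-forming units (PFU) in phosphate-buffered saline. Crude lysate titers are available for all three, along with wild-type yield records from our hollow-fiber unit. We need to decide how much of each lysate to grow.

Lysate volume will equal required PFU/(lysate titer × recovery), using each strain's measured recovery. The wild-type figure could leave us short, because particles lacking both gp24 and Hoc can lose infectivity during pumped filtration despite being retained. That strain will default to gravity size exclusion. For each process, an aliquot will establish recovery as (output titer × output volume)/(input titer × input volume). Evidence is too thin to supply a standard loss, so mutants will use hollow fiber only if repeated pilots beside wild type deliver enough infectious phage.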